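Why should a clean starting material give a mixture? Hydrochloric acid, applied to remove a protecting group, can also take bromine off a very electron-rich ring or replace it with chlorine, probably because bromination is reversible there. In general, a susceptible structure gives a routine reagent a second reaction, and new species appear.

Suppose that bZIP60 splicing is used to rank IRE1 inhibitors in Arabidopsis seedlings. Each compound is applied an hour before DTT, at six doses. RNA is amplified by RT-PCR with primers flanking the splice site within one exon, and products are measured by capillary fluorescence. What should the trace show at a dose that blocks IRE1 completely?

The routine reagent is now the polymerase, and the susceptible structure is probably the unspliced template's double hairpin. The resulting artifact happens to run at the spliced position. A small, reproducible peak can therefore persist despite complete inhibition, making a fully effective compound seem partial.

A chemist can switch acids, but the remedy here is subtraction. Amplify genomic DNA identically, at matched unspliced input. If both peaks respond linearly to dilution, calculate percent splicing as 100 × (f − b) / (1 − b), where f and b are the spliced-size fractions in sample and genomic DNA. If the unspliced peak saturates, report background-corrected copies from a spliced RNA standard curve instead.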